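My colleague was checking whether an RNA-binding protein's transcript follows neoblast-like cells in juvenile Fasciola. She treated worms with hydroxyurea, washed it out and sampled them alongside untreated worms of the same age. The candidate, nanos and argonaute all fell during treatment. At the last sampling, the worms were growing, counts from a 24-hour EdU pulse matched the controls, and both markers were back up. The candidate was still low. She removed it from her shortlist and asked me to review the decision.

Her decision is sound. Demanding a rebound misleads when proliferation stays suppressed after washout, as it can following seven days of 25 mM hydroxyurea, even in worms that are growing again. A true neoblast transcript would then be expected to remain low.

Here, the final EdU pulse matched the controls, so division had restarted under her conditions, and the markers returned with it. A transcript tracking those cells should have returned too. Hers did not, so she can apply the usual fall-and-rebound rule and move on to the next candidate.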